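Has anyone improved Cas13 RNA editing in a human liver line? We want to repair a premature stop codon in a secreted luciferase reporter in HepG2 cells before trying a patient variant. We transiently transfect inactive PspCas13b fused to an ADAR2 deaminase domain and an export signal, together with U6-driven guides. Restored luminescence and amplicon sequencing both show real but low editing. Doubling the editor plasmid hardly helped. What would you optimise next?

**Accepted answer:** I would change how the guide is expressed. Your editor is sent to the cytoplasm, while U6 transcripts largely stay behind in the nucleus. Extra editor cannot make up for a local shortage of guide. Transcribing it from an adapted U1 gene gets it capped and exported, and can raise reporter editing roughly threefold with the protein unchanged.

Order a fragment containing these parts in sequence:

1. Lead with approximately 400 bp of the human U1 snRNA promoter.
2. Have transcription begin on adenosine. Expect less activity from guanosine and imprecise starts from pyrimidines.
3. Insert a 30-nucleotide spacer and then the Cas13b direct repeat, keeping none of the snRNA body. In particular, exclude stem-loop 4 and the Sm site, as that site brings exported RNA back inside the nucleus. Your current spacers should carry over, but 50-nucleotide versions tend to do worse.
4. Follow the repeat with U1's own downstream stretch of about ten nucleotides.
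5. End on the U1 3′ box. It specifies end processing, so leave off your old terminator and do not add a polyadenylation signal.

The product usually has three additional templated bases at its 3′ end, sometimes with added uridines. These do not appear to matter. Do check the editor's map, though, to be sure it has no leftover nuclear localisation signal.

For the first transfection, set up four conditions: your spacer in U6, the identical spacer in U1, and a non-targeting guide in each. Judge each cassette against its matching control by both luminescence and sequencing. If you image the guides by RNA FISH, include the editor. U1 guides seem to decay without a protein partner, so dim guide-only cells would not prove a faulty construct.

Most support comes from transiently transfected reporters, so repeat the comparison on your patient transcript. Viral delivery and animal use remain untested.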